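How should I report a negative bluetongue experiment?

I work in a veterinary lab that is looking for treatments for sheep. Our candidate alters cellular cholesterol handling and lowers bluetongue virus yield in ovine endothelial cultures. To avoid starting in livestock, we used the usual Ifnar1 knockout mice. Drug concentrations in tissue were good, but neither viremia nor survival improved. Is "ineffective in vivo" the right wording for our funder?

That wording claims more than you know. Your mice cannot respond to type I interferon, whereas sheep can. A compound that works through the host may rely on that response even when its known target is lipid metabolism, and the knockout could then hide some or all of its benefit.

You can check this in culture. Grow bone marrow macrophages from the knockouts and from wild-type mice of the same background. Infect them side by side, with vehicle or with drug at concentrations that spare viability, and measure viral RNA and infectious virus. Make sure the wild-type cells yield enough virus for a drop to show. Because the knockouts may yield much more, express inhibition as log10(vehicle titer / treated titer) within each genotype, and test the genotype-by-treatment interaction.

If only wild-type cells respond, write "unresolved in vivo" and propose testing in an interferon-competent system. If both respond, your negative result gains weight. If neither does, the effect may be confined to certain cell types, such as your endothelial cultures.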